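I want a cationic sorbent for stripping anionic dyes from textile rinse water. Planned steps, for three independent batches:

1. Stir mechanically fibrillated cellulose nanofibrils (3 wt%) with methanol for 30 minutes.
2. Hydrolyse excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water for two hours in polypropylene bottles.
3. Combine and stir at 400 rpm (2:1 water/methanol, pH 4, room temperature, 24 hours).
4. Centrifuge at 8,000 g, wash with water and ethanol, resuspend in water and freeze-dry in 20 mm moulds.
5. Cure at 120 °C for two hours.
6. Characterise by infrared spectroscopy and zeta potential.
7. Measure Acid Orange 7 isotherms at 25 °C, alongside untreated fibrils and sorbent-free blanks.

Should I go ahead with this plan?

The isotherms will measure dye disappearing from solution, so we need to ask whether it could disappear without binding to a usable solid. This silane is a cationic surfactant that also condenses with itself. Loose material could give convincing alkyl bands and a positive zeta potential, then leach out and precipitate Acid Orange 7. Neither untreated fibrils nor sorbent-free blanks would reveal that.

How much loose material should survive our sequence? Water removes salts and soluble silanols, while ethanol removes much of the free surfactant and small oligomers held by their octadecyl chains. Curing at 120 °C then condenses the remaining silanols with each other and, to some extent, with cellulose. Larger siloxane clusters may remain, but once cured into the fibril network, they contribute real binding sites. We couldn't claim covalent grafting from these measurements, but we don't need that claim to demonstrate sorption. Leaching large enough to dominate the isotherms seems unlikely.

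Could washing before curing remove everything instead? That depends on what the silane has become by step 4. The customary pH of 4 is chosen because silanols condense very slowly there, leaving drying and heat to fix them. Our mixture stays wet and unheated, so even after 24 hours it may hold mostly monomers and small oligomers, with few bonds to cellulose. Mechanically fibrillated cellulose also has few negative sites to hold them. These are exactly the species our washes remove, so we risk curing almost bare fibrils. Extra silane would leave the same way, and a longer cure cannot fix what has gone.

We therefore need condensation before washing. It is much faster in mildly alkaline solution, which should deposit a less soluble siloxane on the fibrils. Some self-condensed particles are the likely price, but a sorbent can tolerate those.

I would run both the two-hour hydrolysis and the 24-hour reaction at about pH 8, adjusting with dilute sodium hydroxide. Before making all three batches, confirm that one small ethanol-washed batch shows alkyl bands and a positive zeta potential, against untreated fibrils.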